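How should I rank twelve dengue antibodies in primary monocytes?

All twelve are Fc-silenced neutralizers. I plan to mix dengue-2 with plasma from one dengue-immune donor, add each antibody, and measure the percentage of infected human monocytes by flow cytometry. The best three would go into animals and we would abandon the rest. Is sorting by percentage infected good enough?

Test against several immune samples, and rank on ordinary neutralization as well as suppression of plasma-enhanced infection. In interferon-receptor-deficient mice with dengue-2, certain Fc-silenced antibodies fail against one mouse serum while protecting against a human serum. That does not establish that your monocyte ranking will change with the donor, but it is good reason to find out before abandoning nine antibodies.

1. Collect two or three human samples, including your donor's, and the mouse serum intended for the animal work. Ideally, all should be immune to one serotype other than dengue-2.

2. Titrate each on K562 cells to locate peak enhancement. Measure the candidates' neutralization separately.

3. Hold virus (MOI 0.1) with each sample at its peak for 30–45 minutes at 37°C. Add a twofold antibody series starting at 2,000 ng/mL and incubate as long again. Add to K562 cells, wash at 2 hours and measure infection at 48 hours.

4. Look for infection below roughly half the no-candidate level at 1,000 ng/mL. This suggests protection against that sample, but missing the mark is not established grounds for rejection.

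5. Retest apparent losers at 1,000 ng/mL with every sample at its peak, threefold stronger and threefold weaker. Include a strong candidate and a nonbinding antibody. One pass where the nonbinder fails keeps a candidate in. Uniform failure while the strong candidate passes makes it low priority.

6. Repeat the comparison in monocytes, finding their peaks afresh and using the same cell donor across plasmas. The K562 threshold may not carry over. If verdicts differ between samples, a panel adjusted to equal enhancing strength is the first thing to try.

Send the three that best combine neutralization with consistent suppression into mice, using both mouse and human serum with nonimmune-serum and nonbinding controls. Freeze the ones with mixed results as your reserves.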